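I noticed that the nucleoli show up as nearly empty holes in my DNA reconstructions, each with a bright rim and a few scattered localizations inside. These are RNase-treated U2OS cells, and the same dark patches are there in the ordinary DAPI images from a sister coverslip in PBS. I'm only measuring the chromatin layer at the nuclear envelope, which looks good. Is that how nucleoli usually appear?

Yes, that is how nucleoli normally look with a DNA stain. They consist mostly of RNA and protein and contain very little DNA, so they appear as holes, and U2OS cells have particularly prominent ones. The bright rim is the shell of perinucleolar heterochromatin. The scattered localizations inside are probably a mixture of ribosomal DNA, out-of-focus signal and a little background.

RNase treatment makes the holes cleaner if your dye also binds RNA. Seeing the same patches with DAPI in PBS confirms that they don't come from the imaging buffer or the reconstruction, so you don't need to change the protocol or run another control.

For your envelope measurement, nucleoli matter only at the analysis stage:

1. Where a nucleolus touches the envelope or one of its infoldings, the two heterochromatin layers can merge and read as one thick layer. Exclude those stretches by the same rule in every condition.

2. If you define the nuclear edge from a thresholded DNA mask, fill the holes first so that nucleolar rims aren't counted as periphery.

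3. If you normalize peripheral density to the nuclear interior, leave the nucleoli out of the reference area. Otherwise, cells with larger nucleoli will seem to have more peripheral enrichment.

With the envelope layer looking good, you can carry on collecting data.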